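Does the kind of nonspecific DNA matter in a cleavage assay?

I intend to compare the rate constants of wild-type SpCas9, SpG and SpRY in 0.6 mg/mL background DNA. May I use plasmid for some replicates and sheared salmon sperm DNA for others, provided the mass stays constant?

Cleavage curves can share a rate constant yet end at very different heights. At your dose, salmon DNA can cap wild-type cleavage near one fifth while leaving the fast rate close to that in plasmid. SpG and SpRY go from slow to undetectable.

Whatever the mechanism, test each enzyme with no competitor and with each DNA, reporting the fraction of total target cut alongside the rate. If curves diverge or stay flat, start by trying lower doses of each DNA separately. Keep the replicates unpooled unless both plateau and rate agree.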